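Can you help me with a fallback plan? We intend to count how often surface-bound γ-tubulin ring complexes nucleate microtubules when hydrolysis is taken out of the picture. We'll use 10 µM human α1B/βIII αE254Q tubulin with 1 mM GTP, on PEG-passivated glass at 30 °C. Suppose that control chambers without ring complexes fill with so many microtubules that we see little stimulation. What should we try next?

Before adjusting the chamber, consider that you would be measuring self-assembly with a building block altered where the blocks meet. Even a subtle change there is repeated with each addition, and the growing structure probably amplifies it. Disabling one reaction can thus alter assembly in other ways too.

Pure αE254Q nucleates nearly three times faster than wild type and adds subunits about 1.6 times faster. This isn't simply the price of losing hydrolysis, since other hydrolysis-deficient preparations assemble at normal rates. The extra background would make your complexes look less important than they are. Lowering the concentration might clear the field, but you would still be using a tubulin that builds curved, under-expanded tubes, often with 12 protofilaments, on a template that normally makes 13.

I would next replace most of the Q with αE254N, because the most conservative mutant is a poor model of GTP-tubulin assembly when used pure. Avoid αE254A, which hypernucleates. Keep your 10 µM total, with 2 µM Q and 8 µM N as the first guess. Using ordinary seeds, scan 5–30% Q and select the composition whose plus ends grow straight and as fast as recombinant wild type. Tune on speed only, so that spontaneous nucleation remains an independent test. For that, follow turbidity at several concentrations, plot the inverse time to 10% of maximum against concentration, and compare the slope with wild type's. If they agree and 13-protofilament tubes predominate, bring back the ring complexes.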